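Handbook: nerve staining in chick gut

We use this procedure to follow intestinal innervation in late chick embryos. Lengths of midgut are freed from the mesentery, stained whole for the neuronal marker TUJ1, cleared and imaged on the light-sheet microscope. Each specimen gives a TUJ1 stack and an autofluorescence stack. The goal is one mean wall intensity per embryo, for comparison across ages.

These stacks come from handled tissue, whose outer muscle and myenteric plexus can peel off almost undetectably.

1. Reconstruct 3D surfaces from both channels and inspect every side first, because stripped patches can look normal in slices.
2. Keep only wall with complete myenteric and submucosal plexuses, since a lost layer mimics reduced innervation. Retain dim but intact wall.
3. Display TUJ1 and cut away bundles arriving from outside. They inflate the mean, and autofluorescence outlines can retain them.
4. Divide summed original intensity within the mask by its volume, because retained volumes differ.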